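This entry covers choosing collision energy (CE) to maximize fragment signal from tryptic peptides in parallel reaction monitoring. On a Q Exactive Plus, the customary normalized collision energy (NCE) of 27 is too high for doubly charged, arginine-terminated peptides of 7-9 residues near m/z 415-460. The usual conversion for doubly charged ions, CE ≈ NCE × (m/z ÷ 500) × 0.9, suggests about 21, but these peptides usually do best at a direct CE of 10-12. A search within a few units of the converted value misses the optimum.

At a given charge, smaller peptide ions need less energy to fragment. That does not explain the twofold gap, since NCE already scales with m/z. One possibility is that short peptides with a mobile proton cleave so easily that extra energy destroys useful fragments. Another is that the instrument's calibration or direct CE scale does not match the conversion.

Start at the instrument minimum of 10, increase by 2 per injection until signal clearly falls, and use each peptide's best energy. Short peptides often show only a decline. Report such a maximum as lying at the instrument limit. Run direct CE and NCE as separate series instead of converting between them. Direct CE nearly always gives the higher maximum on this instrument, although an occasional peptide does better with NCE.

One way to score each energy is to inject about 50 fmol of digested standard and sum the peak areas of the ten strongest fragments. Check those fragments for interference in the real sample matrix. If you switch to a cleaner quantifier ion, its own curve shows its best energy.

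Larger doubly charged, arginine-terminated peptides generally need more energy: expect a direct CE of about 16 near m/z 600 and 25 or more near m/z 800. NCE 27 can be as good as an optimized setting for peptides of 12-14 residues, so keep it wherever nothing beats it. Triply charged precursors of similar m/z can have widely different optima and need a broad search.

For lysine-terminated or modified peptides, precursors below m/z 415, or other instruments, include the lowest energies in any series you run, as this adds only a few injections. Before reoptimizing a whole panel of that kind, compare a few short, doubly charged peptides at direct CE 10, 12, 16 and 20 against your usual setting, in random order. For short, doubly charged, arginine-terminated peptides on a Q Exactive Plus, start at 10 by default and stay there unless a higher setting gives more clean signal.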